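Dear student,

A yeast biologist who sees normal protein import into peroxisomes would naturally assume that her mutation is harmless. Yet the carrier that delivers the cargo is so plentiful that even faulty machinery keeps up. The defect appears when she cuts the carrier about tenfold.

A parasitologist can be misled too. After a large dose of interferon, defence proteins coat parasite vacuoles whether or not an inhibitory kinase is present, possibly because they outnumber it so heavily. The inhibition emerges near the threshold dose. Both people have made success so easy that an impaired system passes. Now consider your proposal.

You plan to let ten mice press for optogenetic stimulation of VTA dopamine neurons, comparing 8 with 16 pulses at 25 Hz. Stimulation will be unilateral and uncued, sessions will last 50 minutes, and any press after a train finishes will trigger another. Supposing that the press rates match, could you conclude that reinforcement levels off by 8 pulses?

Your test is also one that a weaker input may pass with full marks. Uninterrupted access corresponds to the spare carrier or the heavy induction, and halving the train to the hidden impairment. The plateau could belong to the pressing, probably through a limit on speed, while reinforcement goes on rising. You could report only that rates matched on this schedule.

The analogy won't supply the remedy, which is peculiar to this behaviour. Trains that look alike with immediate re-arming can separate when you impose a 1 s lockout from train offset, with 16 pulses sustaining pressing and 8 giving intermediate rates. Findings are mixed, however. Waits of 3 s depress responding in one mouse setup, although rats can keep going at 20 s.

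Please bracket 1 s with blocks at 0 and 3 s, and add a 4-pulse train to show that your assay detects a weaker reward. Try 5–10 presses per train as well, which can discriminate frequencies in rats but might extinguish your mice's responding. Interpret a tie only on a schedule where pressing is free to rise or fall.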